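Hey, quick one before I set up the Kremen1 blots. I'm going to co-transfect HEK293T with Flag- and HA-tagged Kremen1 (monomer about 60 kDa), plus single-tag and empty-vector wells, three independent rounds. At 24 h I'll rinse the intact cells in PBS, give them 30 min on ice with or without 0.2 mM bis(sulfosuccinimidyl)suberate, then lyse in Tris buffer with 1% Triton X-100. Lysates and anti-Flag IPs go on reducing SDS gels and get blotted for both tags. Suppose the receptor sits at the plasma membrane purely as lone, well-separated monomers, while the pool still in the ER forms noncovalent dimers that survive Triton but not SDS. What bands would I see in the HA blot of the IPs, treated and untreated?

You'd see one HA band at about 60 kDa in the co-transfected IPs, at similar strength with and without crosslinker, and no 120 kDa dimer band. The single-tag and empty-vector IPs should have no Kremen1 signal in the HA blot.

The ER dimers survive Triton, so Flag-Kremen1 brings down its HA-tagged partner, and SDS then separates them into monomers. Because that band is ER material, it may run a little below the mature, fully glycosylated form in your lysates. Surface monomers get modified by the crosslinker but have no partner within reach, so surface HA-Kremen1 doesn't come down.

Could the crosslinker get inside and lock the ER dimers together? Not to any useful extent. BS3 carries charged sulfonates and doesn't cross intact membranes, ice stops endocytosis, and the Tris in your lysis buffer is in large excess over any leftover reagent and quenches it. A few leaky cells would contribute a trace at most.

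So you'd get a clear co-IP even though every receptor on the surface is a monomer.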